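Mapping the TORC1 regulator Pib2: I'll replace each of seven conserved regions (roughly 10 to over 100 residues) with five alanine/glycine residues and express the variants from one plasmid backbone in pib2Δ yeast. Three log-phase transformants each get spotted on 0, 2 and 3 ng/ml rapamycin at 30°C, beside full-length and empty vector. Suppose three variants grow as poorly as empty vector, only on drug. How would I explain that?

Low-dose rapamycin partly inhibits TORC1, so growth comes to depend on how strongly the remaining complex is activated. Without drug, cells lacking Pib2 still obtain enough activity through the Gtr1/Gtr2 pathway. A defect seen only on rapamycin is therefore the expected signature of lost Pib2 function, and normal growth on the drug-free plate argues against general toxicity or poor spotting.

The main alternative is that a replacement lowers the amount of Pib2, since an absent protein would also resemble empty vector. To explain this result, abundance would have to fall far enough to abolish all visible rescue. Pib2 is predicted to be largely disordered, with separate conserved modules, so replacing one with a short linker is unlikely to unfold the whole protein. The shared backbone limits transcriptional differences, and the four other variants show that the strategy can be tolerated. Severe depletion remains possible for an individual construct, particularly one cutting into the folded FYVE domain, but it is an unlikely explanation for all three. An immunoblot of tagged versions would confirm this.

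The likeliest explanation is that the three regions are each needed for Pib2 to support TORC1 activity when the kinase is partly inhibited. They could mediate vacuolar recruitment, TORC1 binding or activation itself, which spotting cannot distinguish. Regions whose replacement leaves growth intact are individually dispensable for this function, and any variant outgrowing full-length would suggest an inhibitory region. Localization and Sch9 phosphorylation would help assign each required region to a step.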